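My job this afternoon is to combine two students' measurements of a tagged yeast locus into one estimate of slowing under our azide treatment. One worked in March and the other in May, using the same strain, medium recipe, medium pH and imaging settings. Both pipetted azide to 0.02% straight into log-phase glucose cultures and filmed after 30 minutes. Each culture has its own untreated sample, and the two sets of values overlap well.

Azide's effect on mobility depends on how it reaches the cells. A sugar-free wash beforehand can roughly halve the slowing, possibly by limiting acidification, so mixing washed and directly dosed samples would spoil an average. Both students dosed directly under matching conditions, so I can pool their work as usual. I will calculate 1 − K(treated)/K(untreated) for each culture, with K the effective diffusion coefficient, and report the mean and confidence interval across cultures. The caption will describe it as slowing after direct addition of 0.02% azide.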